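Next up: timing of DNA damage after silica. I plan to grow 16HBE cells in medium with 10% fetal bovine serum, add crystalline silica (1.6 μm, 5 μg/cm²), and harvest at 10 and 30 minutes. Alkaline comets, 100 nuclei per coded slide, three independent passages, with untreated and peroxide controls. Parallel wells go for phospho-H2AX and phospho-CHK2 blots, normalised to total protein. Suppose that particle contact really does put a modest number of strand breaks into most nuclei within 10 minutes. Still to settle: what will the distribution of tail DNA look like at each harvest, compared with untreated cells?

In the alkaline comet assay, strand breaks and alkali-labile sites relax supercoiled loops and let DNA migrate out of the nucleoid. Percent tail DNA rises with the number of lesions in each nucleus, so the distribution shows how damage is shared among cells. A modest number of breaks in most nuclei moves the whole population, whereas severe damage in a few adds a separate group at the high end.

Could dying cells supply the signal instead? Apoptotic fragmentation generally takes hours, so 10 and 30 minutes are too early. Membrane rupture can be faster, but this dose is roughly a million particles per cm², or around five to ten per cell in a confluent layer, and serum proteins coat silica and blunt its membrane damage. That is very unlikely to lyse much of the culture within minutes. The occasional dead cell would give a nearly headless comet and barely move the median.

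Untreated nuclei should therefore cluster near zero, typically at a few percent tail DNA, with a right skew. At 10 minutes, the silica distribution should be shifted upward as one somewhat broader peak, with fewer undamaged nuclei, mostly small to moderate tails and some overlap with untreated cells. A median of 10–20% is a rough illustration, since the value depends on electrophoresis conditions. Nearly headless comets should remain rare, and peroxide should give a clear positive shift.

At 30 minutes, expect the same general shape, probably still above untreated. The particles remain on the cells while single-strand breaks are repaired over minutes to tens of minutes, so that balance will decide whether the median rises further, holds or eases back.

I will plot the full distributions and compare the median for each passage with its time-matched control, using n = 3.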